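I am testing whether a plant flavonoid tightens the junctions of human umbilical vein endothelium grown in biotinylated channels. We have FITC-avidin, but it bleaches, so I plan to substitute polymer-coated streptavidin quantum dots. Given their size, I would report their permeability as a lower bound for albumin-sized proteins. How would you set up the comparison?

Keep the avidin and reduce your illumination. The dots give no lower bound, because size predicts permeability only within a shared route. They appear to cross cell bodies and can read about four times higher than avidin, which uses junctions.

Compare treated and untreated channels using avidin's P = (capture slope × channel volume/wall area)/luminal intensity, taking both signals from the same segment. Report any dot permeability separately as apparent. Their route is uncertain in your cells, so overlay deposits on cell outlines and look for diffuse signal over the cell bodies.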